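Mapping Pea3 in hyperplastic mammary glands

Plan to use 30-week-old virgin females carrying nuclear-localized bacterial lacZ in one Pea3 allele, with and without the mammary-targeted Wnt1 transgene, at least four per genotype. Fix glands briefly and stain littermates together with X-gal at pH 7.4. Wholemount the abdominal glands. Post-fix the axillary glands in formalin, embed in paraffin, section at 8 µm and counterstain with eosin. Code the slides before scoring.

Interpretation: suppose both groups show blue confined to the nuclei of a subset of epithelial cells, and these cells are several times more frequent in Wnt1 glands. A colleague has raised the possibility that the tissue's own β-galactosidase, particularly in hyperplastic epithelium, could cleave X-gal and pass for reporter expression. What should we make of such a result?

The telling detail is that the blue is confined to nuclei. The reporter carries a nuclear localization signal, whereas the tissue's own β-galactosidase is lysosomal and gives granular or diffuse cytoplasmic staining. The endogenous enzyme also works best at roughly pH 4 to 5 and has little activity at pH 7.4, where the bacterial enzyme works well. Even senescence-associated activity is normally detected at pH 6.

To explain this result, the endogenous enzyme would have to work well outside its pH range and deposit product in nuclei while sparing the cytoplasm. Hyperplasia might increase lysosomal content, but it would not do that, and 8 µm sections with an eosin counterstain allow the two patterns to be distinguished.

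The staining can therefore be read as reporter expression. With littermates stained together and slides scored blind, the result indicates that the Pea3 locus is active in a subset of mammary epithelial cells, and that these cells are several times more frequent in Wnt1-induced hyperplasia.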